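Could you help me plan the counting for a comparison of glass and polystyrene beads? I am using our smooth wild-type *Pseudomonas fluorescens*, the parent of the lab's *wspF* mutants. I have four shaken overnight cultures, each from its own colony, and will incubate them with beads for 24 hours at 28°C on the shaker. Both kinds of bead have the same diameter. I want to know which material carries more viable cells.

An ordinary total colony count will answer this. Bead counts need more care when the starting strain is a wrinkly matrix overproducer, such as a *wspF* mutant. Variants that shed that expense can spread within a couple of days, so the total no longer represents wrinkly cells. You are starting with the smooth wild type, which has no such overproduction to escape. You can therefore proceed without separate tallies of colony types in the inoculum and harvest.

1. Mix the four overnight cultures well and adjust them to the same optical density.
2. Dilute each 1:100 into two tubes of fresh medium, one with a glass bead and one with a polystyrene bead. Include an uninoculated tube for each material to check sterility.
3. Shake all tubes together for 24 hours at 28°C.
4. Remove each bead with sterile forceps and rinse it gently in sterile buffer. Keep the rinsing identical, since carried-over liquid adds unattached cells.
5. Transfer each bead to 1 mL of buffer and vortex at a fixed speed for a fixed time.
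6. Prepare tenfold dilutions and spread 0.1 mL of each on agar. Incubate until colonies are easy to count, and choose plates with about 30–300.
7. Calculate colony-forming units per bead as colonies × dilution factor × recovery volume / plated volume. With these volumes, that is colonies × dilution factor × 10.
8. For each starting culture, subtract the log10 count on glass from the log10 count on polystyrene. Report all four differences, their mean and its confidence interval.

Because the beads are the same size, you can compare recoverable cells per bead directly.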